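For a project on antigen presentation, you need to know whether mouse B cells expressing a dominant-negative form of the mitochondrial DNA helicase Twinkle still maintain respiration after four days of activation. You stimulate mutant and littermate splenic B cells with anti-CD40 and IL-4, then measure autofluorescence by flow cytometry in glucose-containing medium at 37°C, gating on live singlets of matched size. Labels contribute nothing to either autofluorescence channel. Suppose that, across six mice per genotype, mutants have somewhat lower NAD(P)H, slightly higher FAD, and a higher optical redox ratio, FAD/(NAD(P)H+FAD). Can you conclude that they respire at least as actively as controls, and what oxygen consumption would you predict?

We have a more oxidized optical signal, which could mean that the respiratory chain is consuming NADH faster. Label spillover is excluded, and gating on live singlets of matched size makes debris or cell size an unlikely explanation. So we can take the shift as real. But fluorescence reports the state of cofactor pools, whereas respiration is a flux. Slower NADH production can give us the same shift as faster oxidation, and part of our signal comes from NADPH anyway.

Now we consider what four days of culture have done. Anti-CD40 and IL-4 drive repeated division, and with Twinkle inhibited, those divisions should dilute mitochondrial DNA and the respiratory subunits it encodes. Glucose lets cells with weak respiration survive on glycolysis, so passing our live gate is little reassurance. The gate might also enrich for cells that divided less or escaped depletion.

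We might object that a failing chain should accumulate NADH and lower the ratio. That is what we expect after acute inhibition, but these cells have had days to adapt. Findings vary between laboratories on whether such adaptation reverses the optical shift. Reduced substrate flow through mitochondrial dehydrogenases could leave flavins oxidized, the nucleotide pool could shrink, and oxidative stress could drain NADPH. The medium matters here too: if it contains pyruvate, lactate dehydrogenase can use that to oxidize NADH without consuming oxygen. We do not know which of these applies, but nothing measured excludes them, and six mice per genotype establish only that the shift is reproducible.

We therefore cannot conclude that the mutants respire at least as actively as controls, or derive an oxygen consumption rate from this ratio. From the Twinkle defect and proliferation, we would predict lower consumption, especially at maximal demand, although that depends on how far depletion has progressed by day four. We should measure basal and uncoupled oxygen consumption per live cell in the same medium, subtracting the rate remaining after rotenone and antimycin A.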